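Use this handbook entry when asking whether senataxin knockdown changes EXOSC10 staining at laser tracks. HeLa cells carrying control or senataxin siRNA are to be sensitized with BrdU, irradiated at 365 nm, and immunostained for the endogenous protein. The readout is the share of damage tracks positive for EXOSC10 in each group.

1. Give both siRNA groups 40 nM actinomycin D for 1 h before irradiating. Untreated HeLa cells concentrate EXOSC10 in nucleoli, making tracks hard to see. The drug shifts it into the nucleoplasm, and tracks stand out better.
2. Avoid high doses, since RNA polymerase II inhibition weakens recruitment.
3. Fix at 30 min and co-stain γH2AX to find the damage.
4. Image a vehicle dish identically on your first run. If its tracks are unclear, and pretreatment improves them without boosting γH2AX, pretreat every dish in the knockdown comparison.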